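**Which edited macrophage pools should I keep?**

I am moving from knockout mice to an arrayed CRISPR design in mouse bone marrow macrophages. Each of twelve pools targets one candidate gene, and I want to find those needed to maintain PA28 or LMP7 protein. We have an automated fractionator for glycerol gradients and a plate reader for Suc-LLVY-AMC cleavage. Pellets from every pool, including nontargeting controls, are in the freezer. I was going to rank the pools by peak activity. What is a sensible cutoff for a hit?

**Best answer**

That ranking could throw away the very pools you want. Macrophages can lose PA28α/β and keep almost all their gradient activity, even in low salt without SDS. When LMP7 goes, standard β5 takes its place, and reports disagree on whether cleavage falls, holds or rises. Nobody has established why. Call your hits by blotting every pool for both proteins.

1. Before screening, take replicate wild-type, PA28-deficient and LMP7-deficient macrophages through the procedure below. Findings vary between labs, and the PA28 evidence is thin, so check the size and direction of any change yourself. Base cutoffs on control separation and replicate scatter.
2. Freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Keep some lysate back.
3. Probe that lysate for PA28β and LMP7, with a loading control. PA28β is a reasonable marker, though it can miss selective PA28α loss or failed docking.
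4. Load equal protein onto 20–40% glycerol gradients containing ATP and magnesium, and spin at 280,000 g for 20 hours.
5. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C. Find the peak in the controls, probably near 31–33% glycerol, then divide each pool's summed peak activity by the nontargeting value.
6. Keep pools with reduced PA28 or LMP7 bands even when that ratio is close to one. If PA28 and activity both fall clearly, suspect a second defect.
7. Blot the shortlist for core α-subunits, since fewer cores, like inhibition, can lower activity. To examine assembly, probe native gels for α4, Rpt6 and PA28β.

Your pools will probably retain some unedited cells, and partial or recent depletion may behave differently from a full knockout. Keep blotting every pool even if your knockout controls separate well by activity.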